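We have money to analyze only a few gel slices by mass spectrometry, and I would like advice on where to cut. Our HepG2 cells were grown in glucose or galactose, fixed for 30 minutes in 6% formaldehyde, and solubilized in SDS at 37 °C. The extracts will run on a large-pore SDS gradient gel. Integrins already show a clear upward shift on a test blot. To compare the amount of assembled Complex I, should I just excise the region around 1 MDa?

Blot a whole lane for several Complex I subunits before cutting anything, and plan on native gels for the assembly comparison. I expect most of those subunits to run at their individual masses. An SDS gel retains only covalently joined assemblies, and Complex I, with its arm in the mitochondrial matrix, can escape adequate crosslinking under your conditions. Shifted integrins cannot tell you what happened in that compartment.

First, run fixed and unfixed extracts side by side without boiling, on a gel that retains small proteins. Divide each band's apparent mass by the subunit's own mass. Ratios close to one in the fixed lane mean that your proposed slice would miss those proteins.

Next, run fresh, unfixed material in mild detergent on a blue native gel. If Complex I is whole there, the monomers probably reflect too few links. Spend your budget on the native bands from both growth conditions.

My expectation comes from sparse evidence, which is why the pilot blot is worthwhile. More formaldehyde has not been shown to solve the problem.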